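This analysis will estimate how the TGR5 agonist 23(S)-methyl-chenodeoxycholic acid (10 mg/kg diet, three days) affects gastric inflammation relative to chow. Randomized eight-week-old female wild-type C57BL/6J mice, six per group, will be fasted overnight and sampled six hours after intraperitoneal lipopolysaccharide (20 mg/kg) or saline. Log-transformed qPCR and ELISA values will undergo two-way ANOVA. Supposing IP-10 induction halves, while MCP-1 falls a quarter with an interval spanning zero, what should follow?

Because the agonist is given in food, the overnight fast stops dosing before the challenge. This would matter if exposure vanished overnight, but bile acids are largely retained by enterohepatic recycling. Both diet groups are fasted, and declining exposure would tend to shrink an effect, so the fast would not explain a halving of IP-10 induction. The comparison stands as an estimate for this regimen.

Each effect will be taken from the diet-by-lipopolysaccharide interaction and back-transformed to a ratio of fold inductions with its 95% confidence interval. For IP-10, a ratio of 0.5 will be reported as reduced induction, provided its interval excludes one. For MCP-1, the ratio is 0.75, and an interval spanning zero on the log scale includes no change. With six mice per group, that result is inconclusive and remains compatible with a useful reduction. It does not establish that the two chemokines respond differently.

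The conclusion will be that the agonist roughly halved gastric IP-10 induction, while its effect on MCP-1 remains unresolved.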